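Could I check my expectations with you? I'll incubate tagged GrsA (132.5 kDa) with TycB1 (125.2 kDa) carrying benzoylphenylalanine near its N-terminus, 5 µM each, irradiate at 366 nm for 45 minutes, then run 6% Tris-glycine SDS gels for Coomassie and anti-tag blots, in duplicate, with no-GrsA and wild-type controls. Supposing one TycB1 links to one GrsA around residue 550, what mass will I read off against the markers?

Adding the masses gives me 257.7 kDa, but reading that off a gel assumes that the product migrates like the markers, which are linear chains. If I imagine getting the wrong answer despite clean controls, this is the step I suspect. The controls show that the band needs GrsA and benzoylphenylalanine, and the blot shows that it contains the tagged protein, but none checks how shape affects mobility.

Residue 550 is near the middle of GrsA. Attaching the end of TycB1 there gives a T-shaped molecule, with two arms of roughly 60 to 70 kDa and one of about 125 kDa. SDS and reducing agent cannot remove that branch. A link near GrsA's terminus would give an almost linear chain, and a short side arm might matter little, but here all three arms are large. I expect them to hinder passage through the pores substantially, even at 6%. An apparent excess of about 50% would be enough to mimic a trimer of roughly 390 kDa, and that seems quite plausible. Sparse markers above 250 kDa would add further uncertainty.

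So I expect the band to run well above its true 258 kDa, at very roughly 300 to 400 kDa or more, possibly beyond your top marker. The exact position can't be calculated, and I wouldn't infer a third subunit from it. I would map the link by MS/MS and establish stoichiometry by intact mass or mass photometry under denaturing conditions. An apparent mass that changes with gel percentage would also point to anomalous migration.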